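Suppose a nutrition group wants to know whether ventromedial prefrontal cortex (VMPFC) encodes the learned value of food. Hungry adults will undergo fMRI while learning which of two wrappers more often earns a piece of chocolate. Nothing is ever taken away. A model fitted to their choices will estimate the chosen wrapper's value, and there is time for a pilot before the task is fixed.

**1. Most people would first regress VMPFC activity on chosen value alone. What does that miss?**

It misses confidence, which rises with value. In young adults rating confidence while learning from monetary gains and losses, ratings predict VMPFC activity during option viewing better than fitted value does. That advantage is not established for reward-only tasks, but if it extends to chocolate, the group would overstate its evidence for value coding.

**2. What should the pilot do?**

It should collect confidence between each choice and its feedback. Z-score confidence and value within participant and run, inspect collinearity, and let both modulate one viewing regressor without orthogonalisation. Fit value with and without confidence in one independent VMPFC mask, holding other regressors fixed. Test the joint coefficients against zero and compare them by paired t-test.

**3. What follows from the results?**

If value survives, report a value signal beyond rated confidence. If it fails and confidence is stronger, report that ratings predict better, without ruling out value. Otherwise, enlarge the sample or redesign the task.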